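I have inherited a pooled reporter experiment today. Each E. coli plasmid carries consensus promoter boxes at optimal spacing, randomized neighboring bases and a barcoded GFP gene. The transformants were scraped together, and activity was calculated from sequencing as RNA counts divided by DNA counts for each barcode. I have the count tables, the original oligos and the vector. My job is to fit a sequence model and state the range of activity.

First I must repeat the cloning with controls and count colonies before anything is scraped. I will make the original pool, a badly spaced version and a version lacking both boxes, in replicate, with matched DNA and cells. Survival is roughly the original pool's yield divided by control yield, and a deficit larger than the replicate spread points to selection.

Dividing RNA by DNA cannot do this job. It corrects for abundance among plasmids that remain, but a promoter that stopped its host growing gives no usable ratio, however deeply I sequence. Most of a near-optimal pool could be missing, even with translation turned down.

Next I will compare motif frequencies across the three pools, using the boxless one as my synthesis baseline. An overrepresented motif might be a brake that kept cells alive. I would test that by fixing it in an otherwise random library and measuring output.

This behavior is known from just one cloning system, so my controls must decide. If they show losses, I will label the model as describing survivors and its highest activity as a lower bound.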